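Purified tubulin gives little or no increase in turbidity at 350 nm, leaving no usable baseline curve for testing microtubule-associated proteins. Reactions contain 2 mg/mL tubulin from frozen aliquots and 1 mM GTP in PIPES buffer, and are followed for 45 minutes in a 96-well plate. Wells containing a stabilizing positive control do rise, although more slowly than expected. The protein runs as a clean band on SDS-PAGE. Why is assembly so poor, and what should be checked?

Your tubulin is probably too dilute to nucleate efficiently. In plain PIPES buffer, 2 mg/mL (about 18 µM) often assembles poorly without glycerol. The sluggish positive control suggests that low temperature or partly inactive tubulin also contributes.

Try 3 to 4 mg/mL in 80 mM PIPES at pH 6.9 (adjusted with KOH), 2 mM MgCl2, 0.5 mM EGTA, 1 mM fresh GTP and 10% glycerol. Prewarm both reader and plate to 37 °C, keep the mix on ice until loading, and read every 30 to 60 seconds. Using 100 µL in half-area wells roughly doubles the path length.

If assembly stays weak, suspect damage from storage or refreezing, which SDS-PAGE will not reveal. Thaw an aliquot quickly, chill it, spin at about 100,000 g for 10 minutes at 4 °C and remeasure the concentration. Substantial loss indicates aggregation.

One warm plate comparing 2, 3 and 4 mg/mL with and without glycerol, plus a 10 µM paclitaxel control, should separate these causes. Healthy tubulin gives a lag, rise and plateau, and the signal reverses on ice in wells without paclitaxel. If 4 mg/mL with glycerol fails, cycle the tubulin or replace it.

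For testing assembly promoters, choose a slow but reproducible baseline so that stimulation has room to show.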